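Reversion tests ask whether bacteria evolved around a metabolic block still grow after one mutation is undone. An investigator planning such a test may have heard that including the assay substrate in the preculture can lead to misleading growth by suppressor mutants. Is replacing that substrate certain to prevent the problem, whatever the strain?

The remedy is established for serA reversion in one glycerol-evolved E. coli Δeno background, where xylose plus succinate precultures keep revertants flat on glycerol for at least five days. Elsewhere it is the best bet, and should be checked first. Divide parent and revertant colonies between the usual and replacement media, then plate known numbers of washed cells on the assay substrate alone and on permissive agar. Sequence the whole restored gene from revertants growing unsupplemented. Choose the replacement when it removes early revertant colonies without compromising revertant viability or parental growth.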